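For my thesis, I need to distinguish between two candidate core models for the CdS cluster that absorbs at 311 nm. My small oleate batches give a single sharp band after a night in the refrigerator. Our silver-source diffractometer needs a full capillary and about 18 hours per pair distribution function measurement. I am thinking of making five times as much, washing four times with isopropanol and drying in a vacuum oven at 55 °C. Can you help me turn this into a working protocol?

Make your cadmium precursor from phenylacetic acid before you scale anything up. Oleate clusters can partly transform into regular quantum dots as you purify them, and those dots would push your fit toward the larger or more ordered model. Phenylacetate clusters tend to come through intact. The evidence is qualitative and laboratories disagree, so verify this on a small batch.

For that batch, borrow the oleate recipe: use four cadmium per sulfur, with elemental sulfur at 30 mmol/kg in octadecene, and heat under nitrogen at 180 °C for 20 minutes. Phenylacetate dissolves and reacts differently, so tune the conditions and end heating before dots appear. Incubate at 4 °C until the 311 nm band stops rising, initially allowing about 20 hours.

Next, rehearse the washing on small portions. Try three volumes of isopropanol per volume of toluene alongside an aprotic antisolvent. Record absorption beforehand, after each wash and once dry. Choose a route that leaves the band in position and roughly 10 nm wide, with no new red tail, and wash only enough to remove free ligand.

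Skip the heated oven. At around 50 °C, even dry material can become the 322 nm isomer. Dry rapidly under vacuum without heating, store your 311 nm powder cold and measure it soon. Keep the capillary cool, and first hold spare powder at the measurement temperature for 18 hours to see whether it changes. Cold storage would not suit the 322 nm form, which can revert at 15 °C.

Finally, redisperse the measured powder and repeat the spectrum. Expect pair distances near 2.46 and 4.15 Å and a single feature near 8 Å. Sharp correlations persisting beyond 10–20 Å suggest dots. In your thesis, note that matching absorption supports, but does not prove, a common core for both ligands.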